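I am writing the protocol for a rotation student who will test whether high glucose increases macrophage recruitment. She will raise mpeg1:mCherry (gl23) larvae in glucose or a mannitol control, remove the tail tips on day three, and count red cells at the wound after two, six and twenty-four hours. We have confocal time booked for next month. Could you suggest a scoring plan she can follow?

Use the coming month to cross your fish to mpx:GFP (i114). Your red line lights up some neutrophils too, and near their six-hour peak they can add about one false macrophage for every three real ones. If glucose boosts or prolongs the neutrophil response, she could mistake that for extra macrophages.

She should wound larvae carrying both transgenes and take full-depth stacks in both colors, with single-color siblings as threshold and bleed-through controls. Have her score individual sections from the vascular loop's end to the amputation plane.

Red-only cells (R) are her macrophages, even when they contain green fragments. Green-only cells (G) and cells whose cytoplasm is uniformly red and green (D) are summed as neutrophils. Stacked neighbors count as separate cells.

She should compare R per larva between treatments and log D/(R + G + D) for every treatment and timepoint. The overlap is not well enough characterized to carry one value across a time course. Ask her to confirm by timelapse that D cells are the quicker, rounder ones, and to validate any glucose effect with a csf1r reporter, skipping pigment cells.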